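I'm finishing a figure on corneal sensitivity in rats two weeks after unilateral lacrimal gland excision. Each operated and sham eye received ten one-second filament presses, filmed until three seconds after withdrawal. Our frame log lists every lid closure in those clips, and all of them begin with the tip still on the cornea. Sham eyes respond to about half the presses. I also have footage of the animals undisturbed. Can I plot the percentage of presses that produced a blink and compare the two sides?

Yes, that percentage is the right score for these recordings.

A simple blink count becomes misleading when eyes stay open under the filament and then blink as it comes away. Tear-deficient rat eyes can do this early after surgery, and including those blinks can make a weakened pressure response look like heightened sensitivity. Your clips cover the period after withdrawal, however, and no closure starts there. Every blink you counted began during pressure, so you have nothing to rescore.

Go ahead as follows.

1. Count the valid presses for each eye, meaning those where the tip reached the central cornea and the lids were visible. Use the same criteria on both sides. Keep presses where the blink itself knocked the filament away, since those are responses.

2. Give each valid press a yes or a no. Two blinks during one press still make a single yes.

3. Calculate 100 × presses with a blink / valid presses. An eye responding to six of ten would score 60%.

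4. In the undisturbed footage, sample one-second windows and find the percentage in which a blink begins. Compare each eye's score with this background, because dry eyes tend to blink more even when nothing touches them.

5. Plot the operated and sham scores with a line joining the eyes of each rat. Use a paired comparison, with the number of rats as the sample size, and give the difference with its confidence interval.

Your sham eyes sit near the middle of the scale, which leaves room to detect a change in either direction. Provided background blinking does not explain the difference, read a higher score as greater responsiveness to this filament and a lower score as less. State the force, hold time and time since surgery in the legend, and mention that all counted blinks began during contact.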